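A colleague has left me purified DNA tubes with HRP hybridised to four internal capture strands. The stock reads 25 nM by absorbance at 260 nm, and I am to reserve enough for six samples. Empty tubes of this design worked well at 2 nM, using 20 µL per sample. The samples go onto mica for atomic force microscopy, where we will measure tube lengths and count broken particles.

My first thought is that DNA concentration cannot predict peroxidase activity. Loaded tubes may give around a fifth of free conjugate's rate with oPD, whereas well-filled closed cages may far outrun free enzyme with ABTS. Findings vary between labs, so for a colour assay I would check the rate per origami in my own buffer and substrate.

But these samples are only being imaged. Coverage depends on particle concentration, which absorbance does estimate. I'll dilute 9.6 µL of stock to 120 µL, giving 2 nM, and inspect the first surface before preparing the rest.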